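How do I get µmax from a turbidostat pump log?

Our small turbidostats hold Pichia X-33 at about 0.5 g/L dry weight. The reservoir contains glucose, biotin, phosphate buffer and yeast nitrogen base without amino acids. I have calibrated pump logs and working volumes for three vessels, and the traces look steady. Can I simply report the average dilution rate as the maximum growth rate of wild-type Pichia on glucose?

At constant density and volume, µ does equal flow divided by volume. However, your cells may be growing only as fast as they can make histidine. X-33 has glycine in place of the conserved cysteine at position 557 of His4. It passes as His+ on plates but grows slowly without the amino acid, and a steady trace won't reveal that. I would rerun as follows.

1. Use Y-11430 (CBS7435), the unmutagenized ancestor, for the wild-type number. X-33 has an altered cell wall and over 70 additional mutations from its parent, GS115.

2. For X-33, put filter-sterilized L-histidine into the inoculum culture, the vessel and the reservoir. Dosing only the vessel lets it wash out.

3. Match the dose to cell density. Yeast need roughly 10–15 mg per gram of dry weight, so your cells require about 5–7.5 mg per litre of feed. Starting at 40 mg/L leaves room, but recalculate for denser set points.

4. Run replicate vessels with 0, 40 and 80 mg/L, ideally for both strains. Once pumping stabilizes, calculate µ = F/V, where F is the mean flow in L/h and V is the working volume in litres.

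5. Calculate the fractional bias as 1 − µ(without)/µ(with). Its size is not well established, so you can't rescue the old logs with a borrowed correction factor.

6. Keep 40 mg/L if 80 mg/L gives the same rate. Otherwise, double again until µ levels off. Y-11430 should barely respond, and any gap left between the supplemented strains points to the other mutations.

7. State the strain and histidine concentration beside each rate. If the value goes into a metabolic model, permit histidine uptake, capped by measured consumption or biomass demand.

Your existing logs still describe X-33 without histidine, provided you label them that way. Keep the supplement out of any His+ selection plates.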